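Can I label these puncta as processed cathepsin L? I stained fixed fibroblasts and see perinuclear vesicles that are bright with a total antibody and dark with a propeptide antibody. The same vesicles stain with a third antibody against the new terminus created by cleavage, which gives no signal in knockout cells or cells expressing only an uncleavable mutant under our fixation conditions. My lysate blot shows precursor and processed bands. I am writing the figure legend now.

Yes, you can. Trouble arises when the only evidence for cleavage is that a total antibody binds and a precursor antibody does not. Folding or a binding partner can conceal a propeptide in fixed cells, so that argument needs a comparison with cells lacking the cleaved form.

Your third antibody, however, recognizes the cut end itself, and you have validated it under the same fixation. Its signal is direct evidence that does not depend on the propeptide being accessible. Go ahead and write that the vesicles contain processed cathepsin L.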